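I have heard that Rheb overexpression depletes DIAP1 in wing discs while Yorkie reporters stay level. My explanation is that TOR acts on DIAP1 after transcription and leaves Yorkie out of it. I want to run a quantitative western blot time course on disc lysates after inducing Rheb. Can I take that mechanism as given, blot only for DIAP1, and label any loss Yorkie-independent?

Keep transcriptional reporters in the time course, and treat your mechanism as likely but unproven. The protein and reporter patterns come from different drivers or mutant setups, so strength or timing could contribute, and long-lived lacZ might mask a modest decline. Use fj-lacZ and 2B2C-lacZ stocks, blotting DIAP1 and beta-galactosidase from the same lysates. Include Yorkie RNAi with identical driver, temperature and sampling times to show when each reporter can register a drop. Where DIAP1 falls and responsive reporters hold, write that the loss occurs without a detectable change in Yorkie output.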